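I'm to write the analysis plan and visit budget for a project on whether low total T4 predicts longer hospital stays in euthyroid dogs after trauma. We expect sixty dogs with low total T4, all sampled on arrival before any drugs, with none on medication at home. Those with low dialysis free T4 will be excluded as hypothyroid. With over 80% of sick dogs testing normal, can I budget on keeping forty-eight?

Anaesthetics and steroids would be most people's first concern, but these samples precede any treatment.

What bothers me is the denominator. I'm taking a rate earned by a mixed crowd and assigning it to the members who already have one low result. Related abnormalities cluster, so those members will bear more than their share of the second.

Dogs with normal total T4 contribute almost no low free T4 results, which means that the exclusions will land on my sixty. Worse, free T4 tends to fall as illness gets more severe. I could be discarding the sickest euthyroid dogs, probably those with the longest stays, and weakening the very association we want to measure.

For sick euthyroid dogs with low total T4, I should allow for 41% to 97% testing normal, so this rule might leave about twenty-five dogs or about fifty-eight. Results elsewhere point both ways, and no one has pinned down why. Our losses could be small, but I need to check. I'll ask our laboratory for its figures in that subgroup, with our kit and similarly ill patients, and keep all samples to that laboratory and one thaw.

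I'll also rewrite the exclusion, because low free T4 during illness doesn't establish hypothyroidism. Each dog will be classified by repeat testing after recovery, two to four weeks after discharge, and kept if its results normalise. Dogs that can't be retested will be listed as unconfirmed, with the analysis run both with and without them. I'll budget return visits for all sixty.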